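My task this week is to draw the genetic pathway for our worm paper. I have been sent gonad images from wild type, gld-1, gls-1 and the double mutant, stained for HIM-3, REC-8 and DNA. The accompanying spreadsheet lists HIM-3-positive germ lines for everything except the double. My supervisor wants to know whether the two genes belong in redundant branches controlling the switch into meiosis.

The tempting move is to read that zero as a synthetic block and draw parallel arrows. But gld-1 gls-1 cells enter meiosis without detectable HIM-3, so I would be mapping the loss of a marker.

Before drawing anything, I'll recheck the images for a pronounced fall in nucleoplasmic REC-8 where crescents begin. Then I'll request phospho-SUN-1, REC-8 and DAPI staining, and count gonads with a zone of labeled envelopes past that point. Those entry frequencies will go into the model. The HIM-3 column cannot establish redundancy for entry.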